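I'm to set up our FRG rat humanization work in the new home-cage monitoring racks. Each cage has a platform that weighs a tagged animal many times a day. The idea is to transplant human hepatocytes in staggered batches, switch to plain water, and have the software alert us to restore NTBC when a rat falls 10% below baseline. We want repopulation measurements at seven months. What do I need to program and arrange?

The usual approach is to let weight decide when NTBC returns, and its flaw is the assumption that weight reflects the liver's condition. In rats going moribund on that routine, weight loss apparently fails to follow ALT and AST. I have no figure for the discrepancy, but if it is real, weighing more often won't remove it. What I do know is that liver failure is quick, and that withdrawal with a 10% trigger gets only around a third of human-grafted rats to month five.

So the main thing to program is a bottle calendar for each batch. Counting back from surgery, I need retrorsine at minus two weeks, 30 mg/kg intraperitoneally. At minus one week, the water goes to 0.2 mg/L NTBC for seven days, then 5 mg/L for four, looping from there. Surgery is 2.5 million hepatocytes into the portal vein.

On that regimen I can expect a majority alive at five months, and about 30% repopulation at seven where grafts succeed. I mustn't credit the calendar alone, since it hasn't been shown to beat a weight trigger at the same low dose. Retrorsine's own effect on survival and repopulation is equally unsettled. I can at least confirm that it suppresses host division, by looking for Ki67 below the roughly 3% of host hepatocytes expected from cycling alone.

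Missed bottle changes need an alarm. Nine-day low phases kill about half the rats in six weeks, so weekends must be staffed.

Our line might respond differently, so a few untransplanted rats go first, for two months, with humane rescue criteria and enzymes at the end of each phase. The platforms will supply the weights. Injury without early rescue means we proceed, while early rescues mean five-day low phases. If the weight traces follow the enzymes, I'll pilot a low-dose weight trigger beside the calendar. If they stay flat through enzyme surges, dates remain in charge.

I'll program the calendar today and keep the weight alerts as a welfare backstop.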